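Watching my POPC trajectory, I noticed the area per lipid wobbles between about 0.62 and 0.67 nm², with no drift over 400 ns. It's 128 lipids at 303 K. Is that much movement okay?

Yes, that is normal for a bilayer of this size. Your range centers on about 0.645 nm², which matches the experimental value of about 0.64 nm² for POPC at 303 K, and 400 ns without drift is good evidence that the area has equilibrated.

A small patch breathes noticeably under constant pressure. The expected standard deviation of the area per lipid is the square root of kT times the mean area per lipid, divided by the product of the area compressibility modulus and the number of lipids per leaflet. With 64 lipids per leaflet and a typical modulus of 250 mN/m, that comes to about 0.013 nm². Your range spans roughly two standard deviations on either side of the mean, just as it should. A patch with four times as many lipids would wobble about half as much, which is why traces from larger systems look smoother.

When you come to report it, a few habits help:

- Leave out the initial relaxation, typically the first 20 to 50 ns, and average the rest.
- Estimate the uncertainty by block averaging, using blocks of around 40 to 50 ns. Neighboring frames are correlated, so treating them as independent makes the error bar far too small. Expect a standard error of a few thousandths of a nm².
- Use that standard error when comparing conditions. Two systems can have heavily overlapping traces and still have clearly different means.

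You can also get the compressibility modulus from the same trajectory by multiplying kT by the mean box area and dividing by the variance of that area. Something around 200 to 300 mN/m is typical for POPC. This needs a barostat that gives correct fluctuations, such as Parrinello-Rahman or C-rescale, because Berendsen does not.

There's no need to change your settings or rerun anything, so go ahead with the analysis.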